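A time limit chosen for quick responders sorts cases by speed, even when we believe that it sorts them by ability.

In pharmacology, six days is enough for one cancer line to respond to an inhibitor of the enzyme MTAP. Others look resistant then, but are highly sensitive by day twelve, possibly because they compensate at first by making more enzyme. The positive control works, and the verdict is still wrong.

In electrophysiology, frog eggs are usually tested a few days after injection with RNA for an ion channel. Polycystin-2 gives no detectable current until about a week, perhaps because it builds up slowly at the surface. Both assays close before their slower subjects have answered.

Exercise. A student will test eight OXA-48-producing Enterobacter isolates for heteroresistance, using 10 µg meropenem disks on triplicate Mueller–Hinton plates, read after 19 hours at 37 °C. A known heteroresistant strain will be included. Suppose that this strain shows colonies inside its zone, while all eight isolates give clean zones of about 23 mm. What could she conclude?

Solution. Her unknowns get only as long as a prompt responder needs, so lateness would be mistaken for inability. The known strain resembles the fast cancer line: it shows that the assay can work, without showing that the wait is sufficient. The clean zones resemble the silent eggs. Reporting eight negatives could conceal real subpopulations, and triplicates would merely repeat the error.

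All eight are undetermined, because OXA-48-like producers can need 40 hours to form visible colonies inside a meropenem zone. She should record diameters, photograph the plates and reincubate them to that total. From the outset, she should also include a susceptible strain and a disk with 10 µg meropenem plus 5 µg avibactam, which inhibits OXA-48. If both zones remain empty at 40 hours, late colonies are unlikely to reflect drug decay alone. She can then score same-species colonies as positive, and persistently clear zones as screen-negative.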